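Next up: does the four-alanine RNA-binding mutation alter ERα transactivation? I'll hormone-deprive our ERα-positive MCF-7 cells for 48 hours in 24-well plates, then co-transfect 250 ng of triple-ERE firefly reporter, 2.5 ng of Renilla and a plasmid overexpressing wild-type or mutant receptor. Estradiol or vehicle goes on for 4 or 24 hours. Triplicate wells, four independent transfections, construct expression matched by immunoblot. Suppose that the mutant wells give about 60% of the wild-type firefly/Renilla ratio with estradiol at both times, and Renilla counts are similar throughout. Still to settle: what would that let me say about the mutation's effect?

I first need to consider the cells' own ERα, which will drive the reporter and can dimerise with either introduced receptor. Could it manufacture this difference? It is present in both arms, and construct expression is matched, so a mutant that behaved exactly like wild type would compete and pair identically and give the same ratio. A shared endogenous contribution would usually dilute a defect. It does affect how I read the size: 60% could reflect a partly active mutant, or a much weaker one on top of endogenous activity, possibly with some interference.

Overexpressed receptor can also sequester coactivators, so reporter output need not rise with receptor activity. To reverse my reading, the mutant would have to be more active and suppress the reporter through stronger squelching. That is possible at high doses but less likely than a simple loss of activity, and a short plasmid titration with an empty-vector arm would reveal it. Similar Renilla counts argue against general transcriptional suppression or a denominator artefact, while agreement at 4 and 24 hours argues against a mere delay.

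I could therefore say that the mutation reduces ERα-driven ERE reporter activity in the presence of estradiol by about 40% relative to wild type, under matched overexpression in MCF-7 cells. I would report the vehicle values alongside, since a proportional fall there would mean lower overall activity with preserved fold induction. I could not yet call 60% the mutant's intrinsic activity, or say that lost RNA binding is the cause, because four alanines might also affect DNA binding, nuclear localisation or cofactor contacts. Repeating the comparison in ERα-negative cells would sharpen the magnitude, and checking localisation and ERE binding would begin to address the mechanism.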